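When one wholemeal flour shows twice the resistant starch of another, it is natural to credit the wheat. Yet a change in the lot of digestive enzyme can open that gap between identical flours, with the labelled strength unchanged and the controls passing. Nobody is sure why. Specifications cover only what someone thought to specify.

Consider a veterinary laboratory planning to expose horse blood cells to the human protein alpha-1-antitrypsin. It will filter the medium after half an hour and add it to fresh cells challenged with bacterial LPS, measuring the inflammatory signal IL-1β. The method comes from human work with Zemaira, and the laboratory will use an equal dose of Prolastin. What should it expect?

The supplier is changing along with the subject, and when that happens, a manufacturing difference can pass for a biological one. The horses stand where the wheat stood, and the protein brand replaces the enzyme lot. A blank result would probably be blamed on the horses.

There is specific reason to anticipate one. With human blood mononuclear cells, suppression follows a free sulfur group, or thiol, at the protein's Cys232, which probably helps generate the activity. Zemaira's purification includes a reducing step that frees it. Prolastin has little, and yields little or no suppression, though the ranking flips when ATP is the trigger. Horse cells may differ, so the laboratory should measure free thiols in both products after buffer exchange, then test both on cells from the same animals before predicting any effect size.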